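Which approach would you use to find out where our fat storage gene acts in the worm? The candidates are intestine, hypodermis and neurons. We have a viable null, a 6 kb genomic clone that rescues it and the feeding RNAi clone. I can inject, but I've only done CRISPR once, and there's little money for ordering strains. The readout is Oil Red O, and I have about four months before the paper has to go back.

I'd do tissue-specific rescue of the null, since it uses your injection skills and needs no new strains. Put the cDNA, ideally with synthetic introns, under ges-1 for intestine, dpy-7 for hypodermis and rab-3 for neurons, followed by SL2::GFP to confirm expression. Use cDNA because native introns can carry enhancers, such as intestinal GATA sites, so gut expression could pass for hypodermal or neuronal rescue. Amplify the promoters from N2 DNA or borrow them. Include the 6 kb clone as your positive control and a promoterless version of your construct as the negative.

Inject at 10 to 20 ng/µl with a pharyngeal marker and filler DNA to 100 ng/µl, and keep three lines each. Check the dpy-7 and rab-3 lines for gut GFP at a long exposure, against age-matched array-negative siblings to allow for autofluorescence. Sort array-positive worms and their negative siblings before fixing, because fluorescence won't reliably survive staining. Score about 30 synchronized animals per group, blind, in three experiments. Allow a month for cloning, one for lines and one for staining, leaving one spare.

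Meanwhile, try your feeding clone on N2. If it phenocopies, neurons are less likely, because they respond poorly to feeding. You could then test necessity with the tissue-restricted RNAi strains VP303 (intestine) and NR222 (hypodermis), which are cheap from the CGC. Compare against empty vector in each strain, since HT115 itself affects fat.

If rescue points to neurons, follow up with rab-3-driven sense and antisense fragments in a sid-1 background. I'd save CRISPR-based degrons for a reviewer who insists.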